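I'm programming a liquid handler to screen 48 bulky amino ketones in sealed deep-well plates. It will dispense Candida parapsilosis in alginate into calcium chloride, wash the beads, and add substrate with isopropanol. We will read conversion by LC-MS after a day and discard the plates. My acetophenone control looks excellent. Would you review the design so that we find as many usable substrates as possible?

Make zinc-gelled beads your primary screen, with matching calcium wells for each compound. A calcium-only plate risks rejecting useful ketones, because fresh zinc beads can push slow substrates appreciably further, even amine-bearing ones. They may also give a little product where calcium gives none. Your control reacts too easily to warn you, and calcium's better durability buys nothing in a disposable plate.

Have the robot dispense the same slurry, at about 1.3% alginate, into chilled 2% w/v zinc chloride or calcium chloride. Aim for 1.5–2 mm beads. Program a 12-hour cure, which leaves zinc beads catalytically useful despite the metal's toxic reputation, followed by three washes with 50 mM Tris, pH 7.5.

Per mL of 25 mM Tris, pH 7.0, load 0.3 g beads, with ketone at 10 mM and isopropanol at 4% v/v. Shake at 30 °C and add readings at 2, 4 and 8 hours to your endpoint.

Zinc's advantage is not established across a broad library, so repeat the hits with both ions and check them by chiral chromatography.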